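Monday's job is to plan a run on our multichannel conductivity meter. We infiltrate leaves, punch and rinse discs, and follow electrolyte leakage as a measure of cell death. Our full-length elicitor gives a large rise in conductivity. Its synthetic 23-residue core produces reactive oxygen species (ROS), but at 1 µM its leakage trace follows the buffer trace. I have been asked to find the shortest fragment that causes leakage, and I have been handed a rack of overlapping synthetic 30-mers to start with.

I should measure leakage with purified carrier fusions and save the rack for ROS. A free peptide may trigger ROS without killing, although the same segment kills as a fusion. The meter cannot correct for that. If the reagent leaves the cells alive, I will simply get a precise flat trace and may reject the right sequence.

I will start by confirming the core with luminol, testing the 30-mers at 1 µM and the negatives again at 10 µM. Half-maximal concentrations of trimmed peptides will refine its edges.

Then I need E. coli constructs with an N-terminal His tag and maltose-binding protein (MBP), followed by the full elicitor, the core, the core plus four native residues per side, or successive truncations. All will be purified on nickel resin, left uncleaved and exchanged into one buffer so that salts do not distort conductivity.

A full-length series from about 1 nM to 1.5 µM will set the dose. Every fragment gets the same molarity, well above the midpoint of that curve.

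Each leaf will supply discs treated with full-length fusion and with identically purified MBP. My key comparison is the free 23-mer against the fused 23-mer. The evidence for a difference rests on one family, and stability and conformation are untested explanations, so I need to see it here. I will run three independent experiments and keep unpunched patches for visual scoring on days two to five.

I can record a fragment as inactive at this dose only if its fusion repeatedly tracks MBP while a longer one kills. I also want its intact mass, because a gel could miss a clipped insert.

Last comes an alanine scan, with fusions for leakage and peptides for ROS. Common essential residues would suggest one epitope, and inactivating changes should abolish both responses in the full protein. I will label each minimum by readout, format and dose, making no claim that a fused fragment works alone.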